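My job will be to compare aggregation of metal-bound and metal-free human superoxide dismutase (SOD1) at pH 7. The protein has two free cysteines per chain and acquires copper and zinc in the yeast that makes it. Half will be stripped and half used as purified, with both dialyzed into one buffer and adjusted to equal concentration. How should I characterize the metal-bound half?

Most people would ask about leftover stripping solution, but dialysis into a common buffer takes care of that. I pause longer over copper and free thiols, because a catalyst used in preparation can make products nobody ordered. Digesting transfer RNA, for instance, turns some modified uridines into a heavier form, probably during cleavage, while the digest looks complete.

For SOD1, the equivalent is adding copper back to stripped protein. That can irreversibly oxidize cysteine behind normal metal and activity readings, and probably thereby suppresses aggregation. But it takes a reconstitution step, and I have none. My metals go in inside the cell, so this sample is already the one I'd use to bypass that problem.

The usual characterization will do. I'll measure copper and zinc by ICP-MS in both halves, assay activity and run the comparison. Since cells often leave copper sites underfilled, I'll report the occupancy that I find.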